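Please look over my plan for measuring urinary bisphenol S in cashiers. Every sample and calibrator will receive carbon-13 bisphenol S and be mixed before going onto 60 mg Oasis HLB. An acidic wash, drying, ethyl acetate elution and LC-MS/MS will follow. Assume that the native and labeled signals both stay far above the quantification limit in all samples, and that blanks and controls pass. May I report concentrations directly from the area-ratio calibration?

You may. HLB used this way does recover much less bisphenol S from urine than 30 mg Bond Elut Plexa. That matters when peaks approach the quantification limit, or when another compound's recovery is assumed to apply.

Your carbon-13 analog enters before extraction and is lost in the same proportion as the analyte, leaving their ratio intact. With both signals comfortably high, changing sorbent would buy sensitivity you don't need.

Divide the native area by the labeled area and read the concentration from your curve. Keep HLB, and report the values without further recovery correction.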